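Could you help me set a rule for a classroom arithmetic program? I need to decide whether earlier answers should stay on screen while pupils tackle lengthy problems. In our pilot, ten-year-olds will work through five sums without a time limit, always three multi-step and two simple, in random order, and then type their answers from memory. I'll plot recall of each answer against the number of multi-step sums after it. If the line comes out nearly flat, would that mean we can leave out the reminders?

A flat line wouldn't justify removing them. Ten-year-olds recall the answers to multi-step sums worse than those to simple sums. With three multi-step sums in every list, the answers followed by most of them tend to be the simple, memorable ones. That advantage could offset real forgetting, even within one list position.

Here is how I would get an estimate to base your rule on.

1. Change the list generator so that it chooses each sum's length independently, letting the number of multi-step sums vary. This breaks the link between an answer's own sum and the work that follows.
2. Score recall against the pupil's original response, and model it from position, own sum length and later sum lengths together. Do this even if the generator can't be changed.
3. Read the own-length cost directly from its term. With independent lengths, deleting that term should barely change the forgetting estimate, even when the cost is real.

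Then predict recall after light and heavy later work, holding position and own length constant. Keep the reminders if that drop is more than you would accept in a lesson.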